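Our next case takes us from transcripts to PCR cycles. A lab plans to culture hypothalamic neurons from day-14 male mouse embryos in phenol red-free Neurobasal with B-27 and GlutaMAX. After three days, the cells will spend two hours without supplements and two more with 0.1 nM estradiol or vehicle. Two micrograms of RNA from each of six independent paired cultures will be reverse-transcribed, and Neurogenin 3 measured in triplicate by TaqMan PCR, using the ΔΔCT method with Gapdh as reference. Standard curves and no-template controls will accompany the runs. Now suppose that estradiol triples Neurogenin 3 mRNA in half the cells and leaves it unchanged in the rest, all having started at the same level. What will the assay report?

Extraction pools the transcripts before any logarithm is taken. If each cell starts with one unit of Neurogenin 3 mRNA, half end with three units and half with one, giving a mean of two. Reverse transcription and efficient PCR should preserve that ratio, and a doubling advances the threshold by one cycle.

The reference deserves a look, because estradiol and supplement withdrawal can both affect metabolic genes. Withdrawal is shared by the two arms, so only an estradiol-specific change matters. Gapdh would have to double to erase the result. It is an abundant transcript with a half-life of many hours, and at roughly eight hours or more, under a fifth of the pool turns over during a two-hour treatment. Doubling it would require about a sevenfold or greater jump in transcription, which is implausible with 0.1 nM estradiol. Even a 10% rise would only reduce the reported change to about 1.8-fold. Raw Gapdh CT values at equal RNA input will reveal any large shift.

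Scarcity of the target is the other consideration. Two micrograms of RNA represents very roughly 200,000 cells. Even at one transcript per ten cells, that supplies 20,000 copies, leaving hundreds per reaction after allowing for reverse-transcription losses and aliquoting. Sampling noise is then well below a twofold difference, and the standard curves will check efficiency and working range.

The assay should report about a twofold increase in Neurogenin 3 mRNA, with a ΔΔCT near −1. Its CT should fall by roughly one cycle while that of Gapdh stays essentially unchanged. The measurement cannot distinguish a tripling in half the cells from a doubling in all of them, which would require a cell-resolved method such as single-molecule in situ hybridization.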